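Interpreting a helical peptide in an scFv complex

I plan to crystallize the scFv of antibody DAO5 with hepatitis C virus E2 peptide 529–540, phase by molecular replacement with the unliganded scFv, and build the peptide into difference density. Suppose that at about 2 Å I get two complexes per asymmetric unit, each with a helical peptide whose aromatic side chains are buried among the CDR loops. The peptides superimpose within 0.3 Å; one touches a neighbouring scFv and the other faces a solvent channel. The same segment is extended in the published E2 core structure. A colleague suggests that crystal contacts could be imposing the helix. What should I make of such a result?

A twelve-residue peptide is flexible enough for packing to influence it, so the suggestion is reasonable, but your two copies test it directly. If a neighbouring scFv were imposing the helix, the copy facing solvent should differ or become disordered. Instead, the two agree within 0.3 Å, close to the coordinate uncertainty at this resolution, despite their different surroundings. Both also bury their aromatic side chains among the CDR loops, as expected for specific recognition. Model bias is no likely source of the helix either, since the search model contained no peptide.

The extended segment in the E2 core structure does not contradict this. There it is held by the rest of the protein, whereas here it is held by the antibody, and one sequence can adopt different shapes with different partners.

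You should conclude that DAO5 recognizes residues 529–540 in a helical conformation, and that crystal contacts do not explain it. This segment can therefore adopt at least two conformations, and DAO5 binding to intact E2 would require local rearrangement from the published form.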